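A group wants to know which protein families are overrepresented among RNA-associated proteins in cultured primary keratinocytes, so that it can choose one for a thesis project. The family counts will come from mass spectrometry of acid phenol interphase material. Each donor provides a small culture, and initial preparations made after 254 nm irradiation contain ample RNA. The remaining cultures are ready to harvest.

A transcript reaches the interphase with just a few crosslinks, but each protein generally needs its own attachment. Protein signal therefore scales as input × bound fraction × capture efficiency. UV's efficiency appears low, so with input fixed, scarce proteins go undetected and distort family counts. Raise efficiency by substituting 0.1% formaldehyde for 10 minutes, followed by 125 mM glycine for 5 minutes. Selectivity is only narrowly established, so verify RNase-dependent hnRNP C recovery and exclusion of actin and histone H3. Since indirect partners also attach, confirm the chosen family's direct binding with UV.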